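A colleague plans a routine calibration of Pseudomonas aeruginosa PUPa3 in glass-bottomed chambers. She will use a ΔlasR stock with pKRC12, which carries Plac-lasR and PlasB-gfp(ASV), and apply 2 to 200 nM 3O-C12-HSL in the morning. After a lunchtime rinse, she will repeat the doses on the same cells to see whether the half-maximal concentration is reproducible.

Expect that stock to stay dark, because pKRC12's cassette gives no detectable LasR function in PUPa3. Reports from different labs disagree, so she should test complementation herself before using any lasR deletion. Even a responsive host won't reset over lunch, as the fluorescence takes hours to subside. Her top dose may also fall short of saturation. She should switch to ΔlasI with native lasR, confirm a plateau using about 1 nM to at least 10 µM, and time the return to baseline before scheduling the repeat.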